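A Hydra biologist would naturally assume that more actin cups, the structures that gulp fluid, mean more filled vesicles. Gadolinium breaks that expectation: cups increase, but dye-filled vesicles do not detectably follow. The cups may abort, or the pH-sensitive dye may be hidden.

A parasitologist might equally assume that Leishmania cells which exclude a death stain will recover from treatment. After some drugs, most such cultures fail to regrow, because division takes more than an unbroken membrane. Each observer has substituted a visible prerequisite for the accomplishment itself.

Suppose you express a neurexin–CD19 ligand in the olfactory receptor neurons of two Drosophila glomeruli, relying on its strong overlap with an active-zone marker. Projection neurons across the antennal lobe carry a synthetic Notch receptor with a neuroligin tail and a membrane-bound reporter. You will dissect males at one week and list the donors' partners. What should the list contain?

Again, something easy to see is being used to predict performance.

| Case | What is seen | What is needed |
|---|---|---|
| Hydra | Cups | Filled vesicles |
| Leishmania | Dye exclusion | Regrowth |
| Tracing | Ligand at active zones | Labelling of partners alone |

The match is logical rather than mechanical. The first two yield too little, whereas an overrated tracer labels too much. Your list may contain true partners plus false ones, so the test must include cells that ought to stay dark.

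Remember that neurexin fusions can label projection neurons of other glomeruli despite convincing enrichment, probably through residual ligand at nonsynaptic contacts. Synaptobrevin and syndecan fusions can avoid this, although the picture across laboratories is mixed and each needs checking. Run all three with driverless controls. Count labelled uniglomerular neurons whose dendrites lie outside both donor glomeruli, scoring multiglomerular neurons separately. Reject any ligand above control background, and compile your list with one that passes.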